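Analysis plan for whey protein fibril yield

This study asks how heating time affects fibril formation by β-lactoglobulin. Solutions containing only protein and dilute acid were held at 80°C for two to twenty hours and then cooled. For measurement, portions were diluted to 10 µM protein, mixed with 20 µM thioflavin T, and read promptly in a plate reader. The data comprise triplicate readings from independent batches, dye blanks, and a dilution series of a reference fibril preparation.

The usual first choice is to subtract the blank and compare fluorescence across heating times, and that is the analysis we will use. It would be unsafe if the dye had been able to alter fibril formation. That risk arises when thioflavin T is present during assembly, as with dilute p53, whose aggregation can be reduced by 10 µM. Here, the heated solutions held only protein and acid. The dye merely stained the finished material, so 20 µM is appropriate and no growth controls at lower dye concentrations are needed.

We will subtract each plate's mean dye blank and average the triplicates to obtain one value per batch and heating time. The reference dilution series will define the range over which signal is proportional to fibril amount. Samples above that range will be diluted and read again, since abundant fibrils can leave too little free dye. We will report fluorescence relative to the reference against heating time, with confidence intervals calculated across independent batches.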